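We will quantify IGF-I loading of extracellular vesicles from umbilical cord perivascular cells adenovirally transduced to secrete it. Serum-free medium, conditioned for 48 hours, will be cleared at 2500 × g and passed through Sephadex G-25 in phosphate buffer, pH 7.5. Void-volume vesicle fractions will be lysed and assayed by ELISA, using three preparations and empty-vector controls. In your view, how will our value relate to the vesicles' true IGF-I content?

Sephadex G-25 is a desalting medium, designed to separate proteins from salts and other small molecules. Its use for vesicle purification relies on the contaminant being small enough to enter the beads, whose exclusion limit is about 5 kDa for globular proteins. Mature IGF-I is about 7.6 kDa, so it travels in or very near the void volume. Any IGF-I held by the binding proteins that these cells secrete is larger still and fully excluded. The column therefore collects soluble IGF-I together with the vesicles.

This would be tolerable only if soluble IGF-I were a small part of the total. Here the cells are engineered to secrete it, it accumulates for 48 hours, and the 2500 × g spin removes none of it. The soluble pool probably exceeds the vesicle-associated pool many times over. After lysis, the ELISA cannot distinguish them. Empty-vector controls do not correct the error, because they lack the overexpressed soluble protein as well as any added cargo. A large, reproducible difference would appear even if the vesicles carried no IGF-I.

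Binding proteins can also mask IGF-I from the ELISA, and some peptide may adsorb to the column. These losses would have to remove nearly all the soluble signal to offset the contamination, which is unlikely.

The value will thus overestimate true vesicle content, probably greatly, and will mostly reflect total secreted IGF-I. The remedy is a resin with much larger pores, such as Sepharose CL-2B or a 70 nm vesicle column, with IGF-I measured across all fractions. Empty-vector medium spiked with a matching amount of free IGF-I will show the remaining carryover. Protease treatment with and without detergent, followed by protease inactivation and an ELISA with a binding-protein dissociation step, can then distinguish enclosed cargo from surface-bound protein.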